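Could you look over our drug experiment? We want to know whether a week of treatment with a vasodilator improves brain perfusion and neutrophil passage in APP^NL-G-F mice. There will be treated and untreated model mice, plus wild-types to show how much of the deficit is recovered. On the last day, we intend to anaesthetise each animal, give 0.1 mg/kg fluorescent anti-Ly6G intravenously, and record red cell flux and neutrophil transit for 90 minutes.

Labelling everyone before recording looks fair, but it can leave your untreated model mice partly treated. This anti-Ly6G dose itself boosts cerebral flow in anaesthetised APP^NL-G-F mice, with no boost detected in wild-types, narrowing the deficit your drug should repair.

Because labs disagree on this, give drug-free model mice either antibody or an equal volume of its vehicle, and compare 90-minute changes from baseline. A bigger increase with antibody means the label interferes.

Make flux recorded before labelling your perfusion endpoint, then inject to watch neutrophil passage.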